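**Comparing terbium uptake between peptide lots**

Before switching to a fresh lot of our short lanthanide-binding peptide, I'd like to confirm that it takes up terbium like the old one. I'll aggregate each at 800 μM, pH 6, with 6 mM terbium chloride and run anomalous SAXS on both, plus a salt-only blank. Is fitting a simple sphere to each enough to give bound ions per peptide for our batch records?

The signal you'll record comes from tuning the X-ray energy near terbium's edge, which changes how strongly the metal scatters. It picks out terbium-rich regions without distinguishing bound ions from free ones. Your blank takes away the surrounding solution's share, while anything enriched within the aggregates stays in the data.

A simple homogeneous sphere attributes all of that to the peptide and yields about ten times the proper count, probably owing to salt accumulated in the particles. Two lots could agree and both entries would still be wrong.

Build each sphere from water and two solute phases, one of peptide–terbium complex and one of terbium chloride alone. For each lot, fit the resonant, cross and nonresonant terms at once. Float the ions per peptide in the complex, each solute phase's density and volume fraction, the size distribution and the particle concentration.

A result near two is normal, as some ions sit outside the single pocket. Record it as a model-based estimate, since the phases can offset one another. Analyze both lots identically and compare them on their peptide-phase ratios.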